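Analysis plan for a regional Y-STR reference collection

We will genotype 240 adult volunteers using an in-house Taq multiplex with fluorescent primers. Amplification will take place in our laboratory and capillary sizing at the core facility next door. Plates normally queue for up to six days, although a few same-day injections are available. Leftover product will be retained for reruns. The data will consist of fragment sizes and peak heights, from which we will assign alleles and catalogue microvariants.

1. Stabilize product as soon as cycling ends by freezing it at −20°C until injection. Where freezing is impractical, add three volumes of formamide or EDTA to about 3 mM. EDTA must bind the magnesium, and 1 mM is too little. Refrigeration is inadequate because Taq can add a second untemplated base to the normally A-tailed allele, N. The resulting N+1 peak grows at its expense and can replace it within days at room temperature.

2. Before stabilizing each plate, withdraw reference aliquots for immediate sizing.

3. During setup, choose the lowest Taq amount and shortest final extension that eliminate the untailed N−1 peak. Increasing either also encourages N+1.

4. Review the 5′ end of each unlabeled primer. The terminal base favors excess addition in the order G ≥ A > C > T, but this cannot identify affected loci by itself. If a troublesome primer carries a tail intended to promote adenylation, try it without the tail.

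5. Check storage behavior locally, because the evidence covers few formulations and the mechanism is inferred from sizing and inhibition. Some mixes show no shift. Divide control reactions into stabilized portions and untreated portions held at 4°C and room temperature, and size them on days zero, one and six. Extend this check if reruns will come later, since protection beyond about six to ten days is not established.

6. For every locus and condition, calculate the converted fraction from peak heights as H(N+1)/[H(N) + H(N+1)]. An upper peak half as tall as N means one third has converted. An increase confined to untreated portions supports ongoing enzyme activity. Persistence after fresh formamide and heating argues against secondary structure.

7. Check candidate microvariants against a fresh run before cataloguing them, since fully converted product gives one convincing peak. Wherever stored product has shifted, report the fresh result or amplify the extract again.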